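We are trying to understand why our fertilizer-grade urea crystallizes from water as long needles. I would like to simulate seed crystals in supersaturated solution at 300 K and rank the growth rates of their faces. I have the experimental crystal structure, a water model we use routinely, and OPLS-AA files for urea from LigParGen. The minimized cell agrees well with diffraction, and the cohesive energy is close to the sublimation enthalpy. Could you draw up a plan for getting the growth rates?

The detail that matters is that your files came from LigParGen. It calculates charges for each molecule, whereas tabulated OPLS-AA assigns them by atom type, so you effectively have a different force field. Expect it to turn crystalline urea into a dense amorphous solid, leaving no faces to grow. Your checks cannot exclude this, because minimization omits thermal motion and a disordered solid can have a convincing energy.

1. Compare your charges with the tabulated ones, looking for much larger differences between hydrogen-bonding atoms. Carry tabulated OPLS-AA forward as a control. The charge-optimized GAFF-D3 is another good candidate.

2. Run the decisive test. Simulate a periodic 5 × 5 × 5 supercell for at least 10 ns at 300 K and ambient pressure, with each axis scaled independently.

3. Examine the trajectory. Equivalent axes should fluctuate about one mean, and lasting separation with retained order means distortion. Disordered molecules indicate an amorphous solid if immobile and a melt if mobile. An ordered crystal roughly 10–20% too dense can still be usable.

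4. Only after confirming order, calculate E(crystal)/N − E(isolated molecule) from mean potential energies, for N molecules. Compare its magnitude with the sublimation enthalpy.

5. Repeat from another polymorph and at higher temperatures to reveal trapping. Periodic crystals superheat, so do not infer melting points.

6. Keeping your water model fixed, simulate dilute through supersaturated solutions. Check density, radial distribution functions, and diffusion, which is one-sixth of the mean-square displacement slope. High density with sluggish diffusion suggests overbinding, which would also distort growth rates.

7. Build seeds with a model that passes both crystal and solution tests, then measure each face's advance over time.

The evidence for collapse comes from short urea simulations with fixed cell angles, and excessive charges are the probable rather than proven cause. Your control run will show whether the parameter source matters in your setup.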